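Dear student,

A genomicist who finds no short sequencing reads supporting a known duplication naturally assumes that its junction looks like ordinary reference sequence. Usually the junction is distinctive, but few accurate reads cross it, probably because the region sequences poorly.

Single-cell biologists meet something similar. Probes aimed at the same gene can return vastly different counts, possibly because some bind or reach their targets badly, so genes with fewer working probes read low. In both fields, a sequence that is hard to detect passes for a scarce one.

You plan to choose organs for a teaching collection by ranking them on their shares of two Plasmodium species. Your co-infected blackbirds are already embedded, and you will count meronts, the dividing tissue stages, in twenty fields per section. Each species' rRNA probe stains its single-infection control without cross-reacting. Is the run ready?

Your shares also depend on different sequences being detected equally well, and whichever is missed surrenders share to the other. Here the detectors are your two probes, so an evenly infected organ could be catalogued as dominated by one species.

Such probes can pass your controls yet miss meronts in mixed infections, possibly because folded rRNA is inaccessible. The shortfall is inconsistent, so in every block, stain a section between the two species sections with a genus-wide probe. Count matching regions, divide each species' density by the genus density, and report the remainder as unassigned. Label a species predominant only when it clearly exceeds half the genus count.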